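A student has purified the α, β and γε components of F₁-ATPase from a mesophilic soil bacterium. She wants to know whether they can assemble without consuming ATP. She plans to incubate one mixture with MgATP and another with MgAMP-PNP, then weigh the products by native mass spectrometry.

One analogue cannot settle this question. AMP-PNP can yield nothing beyond α₂β₂γε even when hydrolysis is unnecessary, because adding the third αβ pair appears especially sensitive to changes at the nucleotide site. Run ATP, ADP, ATPγS, AMP-PNP and no nucleotide in parallel, keeping each nucleotide and magnesium present during measurement. Search each spectrum for M(γε) + 3[M(α) + M(β)], trusting its absence only if the ATP control shows it. Complete rings with ADP mean that hydrolysis is dispensable. Findings differ between laboratories, so check every ligand on your own enzyme.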